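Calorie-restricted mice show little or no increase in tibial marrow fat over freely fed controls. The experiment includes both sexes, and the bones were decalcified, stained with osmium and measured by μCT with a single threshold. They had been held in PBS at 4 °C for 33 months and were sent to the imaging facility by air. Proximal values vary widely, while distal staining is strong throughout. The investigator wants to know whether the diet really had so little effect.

Suspect marrow loss through a ruptured proximal cortex. A partly emptied bone looks lean, and the resulting drop in proximal and total fat can make a strong effect non-significant. Distal fat shows no detectable change, so strong staining there does not clear the sample. Normalising also fails, as marrow volume includes the empty cavity.

1. Retrieve the storage time, transport history and processing batch of every tibia.
2. Conceal the group labels, adjust contrast until the decalcified wall is visible, and examine all cross-sections, especially in the proximal shaft. Look for a split accompanied by missing or escaping marrow. Narrow vascular canals and weak staining alone do not qualify.
3. Classify each bone as intact or ruptured on the raw images, since interpolated contours can span the opening.
4. Segment from the growth plate to the tibia-fibula junction for proximal fat, and below the junction for distal fat. With one threshold inside the cavity, calculate fat volume as voxel count × voxel volume, and percentage as 100 × fat volume / marrow volume.
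5. Tabulate ruptures by diet, sex and handling. Unequal rates can either hide or create differences.
6. Within each sex and diet, compare ruptured and intact bones by region. Expect proximal and total deficits with similar distal values.
7. Repeat the primary proximal and total analyses using only intact bones. Retain distal measurements from ruptured bones where that region is undamaged and step 6 supports it. State regional sample sizes and plot ruptured bones separately.
8. Where a group lacks intact bones, present its proximal and total values as lower bounds. There is no established correction factor, and a null result cannot demonstrate absence of an effect.
9. If the opposite tibia was saved unfixed, measure Adipoq and Fabp4 by qPCR, allowing that expression need not match volume exactly.

Evidence on the cause is thin, and neither storage nor flight is proven responsible. As a precaution, process future bones promptly and scan before shipping.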